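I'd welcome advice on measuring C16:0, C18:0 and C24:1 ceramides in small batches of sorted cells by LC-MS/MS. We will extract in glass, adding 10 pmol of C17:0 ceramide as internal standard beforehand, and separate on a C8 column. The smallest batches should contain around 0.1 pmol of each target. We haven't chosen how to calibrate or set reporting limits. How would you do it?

Most people would worry about extraction losses from so few cells, but your standard goes in first and should largely compensate.

I would concentrate on the large, unchanging excess of something so similar to your targets. A reference compound can bring traces of its relatives, or give ions that register as theirs, and this contribution does not shrink with the sample.

Your C17:0 is one CH₂ from both C16:0 and C18:0. At a hundredfold excess, a hypothetical 1% content of either would double that target's apparent amount. Small batches would seem richer in it per cell.

With heparan sulfate disaccharides, a standard one CH₂ from an analyte can raise the amount needed to measure it about tenfold, probably through an impurity. For your ceramides this is only a suspicion, and that size need not carry over.

Find out whether the standard sets the floor for its nearest analogues before attributing any limit to weak ionisation. Run solvent blanks, then replicates of C17:0 alone at, say, the equivalents of 1, 3 and 10 pmol, reading every target's transitions. If a peak grows with the spike and matches authentic target in retention and fragment ratios, try less standard or another lot. If it elutes with C17:0 itself, adjust the isolation window, fragments or gradient.

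Settle on the lowest spike that gives precise areas, and use it throughout. Fit target-to-standard area ratios against amounts bracketing 0.1 pmol. Set each quantification limit at ten times the standard deviation of that ratio in spiked extraction blanks, divided by the slope, and verify it with replicate low standards.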